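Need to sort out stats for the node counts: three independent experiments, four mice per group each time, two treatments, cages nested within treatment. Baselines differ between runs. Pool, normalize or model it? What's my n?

Model it, with experiment as a blocking factor and cage as a random effect. Simple pooling leaves the baseline differences in your error term, while dividing by each run's control mean ignores the uncertainty in that mean and, if every control is set to one, erases the control variance.

You have 12 mice per treatment, but because whole cages share a treatment, the cage is your experimental unit. With one cage of four per group per run, n is three cages per treatment. With two cages of two, it is six. Multiple nodes from one mouse are subsamples, so sum or average them consistently.

Assuming these are cell counts per lymph node, log-transform them, since run effects are usually multiplicative. In R, use lmerTest to fit lmer(log(count) ~ treatment + experiment + (1|cage)), with Kenward-Roger degrees of freedom. Make experiment a factor, as three runs are too few to estimate a random effect well, and give every cage a unique ID. Check the residuals, then exponentiate the treatment estimate to get a fold change with a 95% confidence interval. If you're counting nodes or nodules instead, with small values or zeros, use a negative binomial mixed model with the same terms.

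If the fit is singular, or you prefer Prism, average the log counts within each cage and run a two-way ANOVA with treatment and experiment as main effects. With one cage per group per run, that is simply a paired t-test on three pairs. It has only two degrees of freedom, so expect a wide interval, and don't read a nonsignificant result as no effect.

Plot every mouse on a log axis, coloured by experiment with cage means overlaid, to show whether the effect holds across runs. Report the numbers of mice, cages and experiments in the legend. Next time, mix treatments within cages if feasible, or use more cages with fewer mice each.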